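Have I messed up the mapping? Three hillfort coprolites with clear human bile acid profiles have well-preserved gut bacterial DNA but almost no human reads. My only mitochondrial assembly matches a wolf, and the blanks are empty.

Probably not. My bet is that at least the sample behind that assembly is dog faeces. Dog mitochondria routinely match wolf, and even a clear human bile acid profile is provisional. Dogs share our main faecal bile acids and may look human, perhaps through eating human food or waste.

Map each sample competitively against the human and dog nuclear genomes, keeping deduplicated reads of at least 30 bases with mapping quality of 30 or more. Check damage separately for each species.

- Abundant damaged dog reads support a dog producer, particularly if the residue contains corroded bone.
- Few reads from either species, with a human-like microbiome, suggest human faeces with little host DNA, which is common. The canid mitochondria could come from dog meat or seepage, so test the adjacent sediment.
- A jump in human reads points to your original pipeline. Use reads from before any host removal, trim adapters, and run bwa aln with seeding disabled and -n 0.01.
- Long, undamaged dog fragments suggest modern contamination before extraction, which blanks would miss. Bear in mind that UDG treatment also removes damage.

If it stays ambiguous, try coproID, which combines host DNA with microbiome composition, then mitochondrial capture for both species. Ask the lipid lab for sterols too, since plentiful cholesterol with little coprostanol favours dog, though human-like sterols won't exclude one. Where dog DNA dominates, report the conflict with both read counts, call the specimen possibly canine and leave it out of human diet and parasite summaries. Report the assembly as Canis until you've placed it in a tree with ancient dogs and wolves.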